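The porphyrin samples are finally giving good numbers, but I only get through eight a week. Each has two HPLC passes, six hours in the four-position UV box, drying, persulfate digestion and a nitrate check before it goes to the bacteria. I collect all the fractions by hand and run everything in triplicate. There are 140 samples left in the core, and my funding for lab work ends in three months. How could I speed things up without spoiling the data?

Drop the routine triplicates. You need 11 samples a week, or about 15 to leave room for reruns, and if your triplicates cover the whole prep, you already do 24. Running singles, with every fifth sample duplicated and four standards or blanks, gives you about 16 a week for the same number of preps. First check that the pooled standard deviation of your existing triplicates is small against the shifts you want to interpret. Keep duplicate denitrifier measurements, which cost little time, and save spare extract for repeating surprises.

The UV box is probably the next limit, since 24 tubes take six runs. You may not need it, because strongly alkaline persulfate (0.05 M in 0.5 M NaOH) oxidizes pure vanadyl octaethylporphyrin almost completely on its own. That isn't established for natural extracts, so digest splits of a few contrasting samples this way, and drop the UV only if yield and δ15N match your current method. Meanwhile, a daytime load plus an overnight load on a timer gives you 40 positions a week. If UV proves necessary, you could also compare three and six hours on a well-characterized sample, adopting the shorter time only if both yield and δ15N hold.

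If your triplicates are split after HPLC, chromatography will become the bottleneck instead. Borrow a fraction collector and autosampler if you can, and check retention times daily. Keep collection windows wide enough for whole peaks, because isotopes can fractionate across them. I'd keep both passes, since coeluting nitrogen is hard to spot afterward.

Batch everything downstream. Dry tubes together, digest once or twice a week, and freeze the digests for large denitrifier runs. Keep the nitrate check, since it sets injection volumes and catches failed oxidations. Set aside enough of one persulfate lot to finish, and book the mass spectrometer now.

Finally, run every other depth first, then fill in, starting around the interesting transitions. If something breaks, you will still have a record spanning the core. If you are below 12 a week after three weeks, thin out the flat intervals, and protect the last two weeks for reruns.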